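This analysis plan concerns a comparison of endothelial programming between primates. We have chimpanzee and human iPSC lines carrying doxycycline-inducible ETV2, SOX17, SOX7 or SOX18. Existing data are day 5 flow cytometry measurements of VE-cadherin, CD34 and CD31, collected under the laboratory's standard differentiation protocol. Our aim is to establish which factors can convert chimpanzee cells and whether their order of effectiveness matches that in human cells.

A marker-positive fraction reflects the culture conditions as well as the factor. In human cells, SOX17 can produce about ten times the VE-cadherin positivity when sparsely replated. ETV2 can go from converting about a third of cells in LaSR basal to most of them in plain DMEM/F12. A single protocol could therefore give a misleading order in either species.

The primary analysis will cross medium with passaging for every factor. Induction will begin at about 10% confluence and at near confluence, in LaSR basal, mTeSR or plain DMEM/F12. Prior maintenance and added growth factors will be matched. On day 2, wells will either remain intact or be dissociated with Accutase and transferred to laminin-511 fragment at about 18,000 cells/cm², with 5 µM Y-27632 and ongoing doxycycline. Each arm will have uninduced controls.

These settings are provisional, as support for replating comes chiefly from one human SOX17 line. Passaging also changes contacts, matrix and ROCK inhibition, so we will isolate density by replating more sparsely and more densely under otherwise equal conditions.

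Secondary analyses will compare three, four and five days of induction after replating, and doxycycline doses spanning 500 ng/mL. We will next add FGF2 at 25 ng/mL from day 2 where CD31 is lacking, and finally compare maintenance in E8 and TeSR.

Each marker will be reported on its own, with its yield:

Yield per starting cell = (positive fraction × cells harvested) ÷ (fraction of day 2 suspension replated × starting cells).

For intact wells, the replated fraction is set to one.

Factors will be ranked at their best conditions once all primary arms are complete. Hits must repeat in a second line, and their derivatives must take up acetylated LDL, form tubes and raise ICAM1 after TNF-α. A factor will be set aside only if it is demonstrably expressed yet remains low across media, densities and induction lengths.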